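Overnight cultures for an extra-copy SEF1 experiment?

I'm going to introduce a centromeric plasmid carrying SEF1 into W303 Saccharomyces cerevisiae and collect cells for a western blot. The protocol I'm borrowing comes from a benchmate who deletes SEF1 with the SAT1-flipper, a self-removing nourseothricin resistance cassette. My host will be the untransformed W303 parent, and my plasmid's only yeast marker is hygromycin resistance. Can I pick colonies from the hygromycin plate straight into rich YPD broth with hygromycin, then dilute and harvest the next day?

Yes, pick them straight into selective broth.

There is a catch in your benchmate's work, which may be why their protocol handles colonies differently from yours. When W303 has a SAT1-flipper integrated at SEF1, with the MAL2 promoter driving its FLP recombinase, it grows poorly in liquid containing nourseothricin despite growing on nourseothricin plates. Those clones are best propagated on selective agar and identified by PCR, because a thin overnight can make a correct one look wrong.

Your cells will have no flipper anywhere. You are starting from the parent, adding an ordinary plasmid and selecting with hygromycin. Having the SEF1 gene on that plasmid brings along neither the cassette nor any need for nourseothricin, so the circumstances behind their trouble are missing from your experiment.

Use your lab's normal hygromycin concentration, inoculate a few milliliters of YPD from each colony, and shake overnight at 30 °C. In the morning, dilute into fresh hygromycin medium to maintain the plasmid, grow to your usual density and collect the pellets for your blot.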